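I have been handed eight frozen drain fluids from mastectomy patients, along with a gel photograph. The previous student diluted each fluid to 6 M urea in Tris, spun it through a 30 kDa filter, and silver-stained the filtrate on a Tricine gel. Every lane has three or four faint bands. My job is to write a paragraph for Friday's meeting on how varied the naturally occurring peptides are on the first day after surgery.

I could write that these fluids contain few peptides, but the photograph only shows what urea alone got through the filter. That preparation recovers wound fluid peptides poorly, possibly because they stay bound to retained proteins or the membrane, although that explanation is untested. Sending the same filtrates for mass spectrometry would carry the loss along.

I need to extract again before interpreting anything. I will take three 100 µL aliquots of one fluid and add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. One gets no additive, one gets RapiGest at 0.05% final, and one gets 0.1% trifluoroacetic acid. After 30 minutes at room temperature, I will spin them through buffer-rinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g, wash with 100 µL of matching buffer, and pool each wash with its filtrate.

If either additive enriches the gel pattern, extraction was limiting, and I will choose the buffer by unique peptide count on LC-MS/MS. Friday's paragraph will describe the existing bands only as material recovered with urea alone.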